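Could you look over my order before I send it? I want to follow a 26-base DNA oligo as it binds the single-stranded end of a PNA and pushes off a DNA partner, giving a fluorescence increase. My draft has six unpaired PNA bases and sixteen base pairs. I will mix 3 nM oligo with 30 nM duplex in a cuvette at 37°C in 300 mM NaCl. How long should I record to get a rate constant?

Most people would keep the six-base toehold and record for five minutes, expecting the 10⁶ M⁻¹s⁻¹ typical of all-DNA systems. You would capture only the start of the curve. Despite its tight binding, PNA gives much slower displacement here, with no plateau at six bases. Even ten bases only bring it near 10⁵ M⁻¹s⁻¹.

1. Extend the toehold to ten bases. You can recover the length by shortening the duplex, provided it remains stable at 37°C.
2. Estimate the time to 90% signal as 2.3/(kR), where R is the excess duplex concentration. At 30 nM, that is 13 minutes at best, or 43 minutes if k is 3 × 10⁴ M⁻¹s⁻¹.
3. Record every 20 seconds for 90 minutes, and measure a fully reacted control separately.
4. Fit F(t) = F₀ + A[1 − exp(−k_obs·t)] and divide k_obs by R to obtain k. Repeating at 60 nM should double k_obs.

These estimates rest on one family of unstructured sequences, so let your own fit set the length of later runs.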